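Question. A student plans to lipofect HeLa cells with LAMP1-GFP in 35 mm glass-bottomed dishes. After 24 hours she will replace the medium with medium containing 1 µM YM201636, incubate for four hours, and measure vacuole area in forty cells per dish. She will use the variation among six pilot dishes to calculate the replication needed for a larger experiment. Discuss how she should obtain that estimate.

Model answer. The calculation assumes that the pilot dishes receive equal treatment, yet only one medium exchange separates two chemical additions. A single exchange leaves a variable residue, and wherever residue interferes with the next addition, differences in handling become differences in dose.

Here the residue is transfection reagent, with which YM201636 can readily precipitate. This is a bench observation, and neither the mechanism nor the amount lost is known. It would tend to shrink the mean response and widen the scatter, so she would overestimate the replicates needed. Extra dishes would not correct the underdosing, and vacuoles in every dish would not exclude it, because even 100 nM has mild effects in four hours.

She should therefore estimate the variance from dishes washed at least three times before dosing, each time with about 2 mL of warm, drug-free complete medium. The drug should be diluted in fresh medium and the controls washed identically. She should check for crystals against a transfected vehicle dish, and compare drug-treated mock-transfected and untransfected cells. Precipitate or a weaker mock response calls for repeating the pilot with more washes before calculating anything.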